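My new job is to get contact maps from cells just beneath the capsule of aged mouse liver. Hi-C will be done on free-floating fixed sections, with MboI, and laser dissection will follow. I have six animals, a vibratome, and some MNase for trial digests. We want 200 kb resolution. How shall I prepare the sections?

My instinct is to make them thick and treat them gently. But the cells stay embedded throughout, so everything I add has to get past their surroundings. An agent that never arrives gives the same readout as one with nothing to act on. I remember that lipid-deficient worms can ignore a free fatty acid in their food yet respond to its methyl ester, possibly just because the ester gets in.

For me, the agent at risk is MboI, and fixed liver stands in its way. Poor cutting would cost me contacts from animals that took years to age. Nor would MNase warn me, since it digests thick sections that MboI handles badly. Enzyme size might explain that, but it's unproven.

The working limit in liver is about 10 µm, so I'll cut at 8–10 µm in ice-cold PBS. Fixing small blocks beforehand in 1% paraformaldehyde for 4 h at 17°C makes them tough enough, even for 1.2% SDS at 65°C for an hour. I'll follow that with Triton, digest overnight, and run the MboI product on a gel. Because these slices contain partial nuclei, I'll collect at least 600 profiles per library.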